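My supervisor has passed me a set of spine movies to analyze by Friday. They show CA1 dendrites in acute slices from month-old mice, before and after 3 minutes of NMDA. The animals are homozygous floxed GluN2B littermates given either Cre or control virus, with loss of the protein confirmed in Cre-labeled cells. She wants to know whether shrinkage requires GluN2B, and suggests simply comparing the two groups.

I would distrust this comparison if GluN2B had been inhibited with Ro 25-6981, which reduces current but leaves binding-driven shrinkage intact. These cells lack the subunit altogether, including its glutamate site and tail, so I have no need to add a competitive antagonist.

I will make the comparison she suggests. I will normalize corrected spine fluorescence to baseline, average the 50–60-minute values within each mouse, and compare Cre with control. If controls shrink and Cre spines largely keep their volume, I can read that as evidence that GluN2B is required.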